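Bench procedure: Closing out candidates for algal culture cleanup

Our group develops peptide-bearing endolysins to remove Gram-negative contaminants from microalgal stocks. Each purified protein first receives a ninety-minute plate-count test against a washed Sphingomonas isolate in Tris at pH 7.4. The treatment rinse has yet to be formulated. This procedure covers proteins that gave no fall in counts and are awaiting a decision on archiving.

1. Retest before archiving, pairing each of 20 mM Tris and HEPES with pH 7.4 and 8.0. Either buffer identity or pH can hide substantial killing, even without salt.
2. Follow about a million CFU/mL for 0, 1, 3, 6 and 12 hours, neutralizing before plating, because killing may be slow.
3. Determine log10(control CFU/treated CFU) against matched, healthy storage-buffer controls to exclude harm from the buffer.
4. Archive consistent negatives. Repeat positives in three independent cultures, then under real rinse conditions, where activity may disappear.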